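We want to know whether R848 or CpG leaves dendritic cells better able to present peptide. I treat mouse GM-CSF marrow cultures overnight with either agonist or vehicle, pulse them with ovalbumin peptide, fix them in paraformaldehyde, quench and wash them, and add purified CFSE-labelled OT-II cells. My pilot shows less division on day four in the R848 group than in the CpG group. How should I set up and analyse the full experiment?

Compare the groups directly across a peptide titration, using equal numbers of dendritic cells counted after the final wash. Cell losses and saturating peptide are the things most likely to distort your answer.

Poor division can be misleading when living GM-CSF dendritic cells share a well with T cells and a TLR7 or TLR9 agonist. They then release nitric oxide and prostaglandin E2, and both pathways must be blocked to reveal stimulation. Your cells are fixed and washed before the T cells arrive. They cannot sustain production of either mediator, and what they secreted overnight has been removed. You can use the ordinary assay without inhibitor arms.

1. Split one marrow culture among vehicle, R848 and CpG. Check viability after treatment, and save a sample for MHC class II and CD86 staining.
2. Pulse each group with the same peptide dilutions, including a sample without peptide.
3. Fix, quench and wash all groups identically, since uneven fixation changes presentation and leftover fixative harms T cells.
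4. Recount the dendritic cells and plate equal numbers in triplicate with a constant number of labelled OT-II cells. Include T cells alone to locate the undivided peak.
5. On day four, gate on live CD4 cells and record CFSE dilution and absolute counts.
6. Plot divided cell numbers against peptide concentration. Compare each agonist's curve with vehicle, looking at the plateau and the dose that gives a half-maximal response.
7. Repeat with independent marrow preparations, treating each donor mouse as one replicate.

If the R848 group consistently needs more peptide, conclude that those cells were less effective stimulators at the moment of fixation, at the agonist doses you used. The surface staining may help explain why. Which compound makes the better adjuvant in an animal is a separate question that requires immunisation.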